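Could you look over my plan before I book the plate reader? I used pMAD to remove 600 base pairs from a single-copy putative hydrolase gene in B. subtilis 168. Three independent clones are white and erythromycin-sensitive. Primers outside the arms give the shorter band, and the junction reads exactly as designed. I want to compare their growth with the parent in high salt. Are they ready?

They need one more afternoon of PCR. You have shown that the gene left its native position. During pMAD construction, however, a clone can pick up a copy at another locus, even when the parent had only one. Your junction would still be perfect, and an expressed copy could make salt tolerance look normal. Nobody can give you a rate from the slim evidence available, so test your three directly.

Design two primers lying entirely within the missing 600 base pairs, clear of anything shared with related hydrolase genes. Run them on each colony-purified clone, on parental DNA and on water. From the same clone preparations, amplify an unrelated locus to prove the DNA works, and test for the pMAD backbone.

A clone passes if its internal and backbone reactions are blank, its unrelated locus amplifies, the parent gives the internal band and water gives nothing. An internal band could mean a displaced copy, mixed culture or contamination, so restreak and retest fresh DNA. Drop any clone that stays positive, then start the growth curves.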